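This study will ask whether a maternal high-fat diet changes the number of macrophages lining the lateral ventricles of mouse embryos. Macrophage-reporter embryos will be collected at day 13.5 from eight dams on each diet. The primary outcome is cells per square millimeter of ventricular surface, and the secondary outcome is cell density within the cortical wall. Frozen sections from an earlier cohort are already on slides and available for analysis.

The archived slides will serve only the secondary outcome. Cryosection processing sheds and relocates surface macrophages, so a difference in retention could pass for a dietary effect on abundance.

For the primary outcome, fixed brains with closed ventricles will be blocked in agarose and cut into approximately 500 µm vibratome slices. Crucially, each slice will be re-embedded under drops of agarose, with minimal prior handling, to hold exposed cells in position. A temporary coverslip will be removed after setting, and CD206 and ZO-1 staining will proceed in the gel. A pilot will establish fixation, gel strength and incubation times.

Blinded observers will score uniformly labeled confocal depths, excluding cut faces. They will record adherent cells per area, intramural cells per volume and free cells separately, flagging clumps and denuded stretches. Groups will be stage-matched and compared using litter means.

Evidence for this preparation is limited, and diet might alter adhesion. Retention will therefore be verified in both groups by imaging reporter fluorescence before and after staining.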